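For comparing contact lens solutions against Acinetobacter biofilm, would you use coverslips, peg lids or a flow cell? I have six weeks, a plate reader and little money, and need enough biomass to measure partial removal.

I'd use peg lids. They give you plenty of replicates, suit your plate reader, and let you start and stop every treatment at once. Coverslips are better for imaging but laborious, and a flow cell would eat your budget and much of your six weeks.

Spend the first week getting enough biomass. Try ATCC 19606 or a strongly adherent isolate, at OD600 0.05 in 150 µL of LB per well. Compare 24 and 48 hours at 30 and 37°C in a humidified box with gentle rocking. Grow the starter without shaking for about 24 hours at 37°C, which can give A. baumannii much more biofilm on glass from the same OD. The gain is uncertain on pegs, so test a shaken starter alongside. Aim for untreated readings around 0.8 to 1.5.

Rinse the pegs in saline and soak in 200 µL of each solution for its labeled time, usually four to six hours. Rinse, stain with 0.1% crystal violet for 15 minutes, rinse again, dry, extract in 200 µL of 30% acetic acid, and read at 590 nm. Use six pegs per solution on three separate days, with saline controls and cell-free blanks for each product.

Crystal violet also stains dead cells, so to measure killing, neutralize parallel pegs in Dey-Engley broth, sonicate and plate. Peroxide systems need their own neutralization step. If pegs prove too costly or faint, stand 18 mm coverslips upright in 3 mL per well of a 12-well plate for 24 hours at 37°C. Ordinary 96-well polystyrene plates are cheap too, but can give weak, variable biofilm with this strict aerobe. Confirm your best solutions in actual lens cases.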